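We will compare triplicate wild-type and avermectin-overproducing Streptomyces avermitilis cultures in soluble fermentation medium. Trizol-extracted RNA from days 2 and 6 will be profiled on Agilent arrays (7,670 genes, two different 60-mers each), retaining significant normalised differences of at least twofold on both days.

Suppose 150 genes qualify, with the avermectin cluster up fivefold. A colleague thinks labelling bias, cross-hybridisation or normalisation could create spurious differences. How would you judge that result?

A transcript must first survive harvest and leave the mycelium. Incomplete lysis or degradation loses some RNA, but soluble medium avoids interfering solids, and losses shared by both strains cancel in the ratio. The RNA is then copied and labelled, with an efficiency that varies among these GC-rich sequences. Each gene is nevertheless compared with essentially the same sequence in the other strain, so this also cancels. If two dyes are used, residual dye bias could move borderline genes, but is unlikely to approach fivefold across a cluster.

The labelled molecule next binds its own probe, washes away or binds a related one. Cross-hybridisation is credible among repetitive polyketide synthase sequences, and abundant avermectin transcripts could make another synthase gene appear raised. It would hardly explain a rise across the avermectin cluster, including its unrelated tailoring genes, with two different probes available per gene. A shared background would tend to compress the ratio.

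Finally, fluorescence is normalised on the assumption that most genes are unchanged. The 150 qualifying genes are about 2% of the array, which is consistent with that assumption. A scaling error large enough to create a fivefold rise would shift thousands of genes, and would have to recur on both days.

The result should therefore be accepted as a real difference in transcript abundance, with the avermectin cluster about fivefold higher, consistent with overproduction. Individual genes near the cutoff or with discordant probes are less secure, and the list does not establish which changes cause the higher yield.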